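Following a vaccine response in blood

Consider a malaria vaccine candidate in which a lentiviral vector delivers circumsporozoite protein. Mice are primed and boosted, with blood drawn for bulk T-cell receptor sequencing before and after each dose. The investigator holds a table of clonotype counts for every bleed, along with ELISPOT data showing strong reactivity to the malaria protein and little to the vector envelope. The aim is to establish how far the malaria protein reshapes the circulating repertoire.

Most investigators would first measure the loss of diversity from baseline and, reassured by ELISPOT, assign it to the antigen. Yet particles carrying no insert can produce a similar loss, on the order of tenfold. ELISPOT detects only responses to the stimuli supplied, while diversity registers every expanding clone.

The essential reference is therefore a sequenced group given empty vector, prepared and administered identically. At equal sequencing depth, calculate D = exp(−Σ p ln p), where p is clonotype frequency. Obtain log10(D_after/D_before) for each animal and injection. The difference between group means estimates the antigen's contribution.

That difference may be small despite a good response, and other features can be more revealing. Total the frequencies in bins divided at 0.01%, 0.1% and 1%, paying particular attention to the highest bin, and seek V and J biases that recur in vaccinees but not controls. Verify candidates by sequencing peptide–MHC multimer-sorted cells, because bulk trends may not hold among specific cells.

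These expectations rest on sparse mouse data, so each platform's background must be measured with its own control.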